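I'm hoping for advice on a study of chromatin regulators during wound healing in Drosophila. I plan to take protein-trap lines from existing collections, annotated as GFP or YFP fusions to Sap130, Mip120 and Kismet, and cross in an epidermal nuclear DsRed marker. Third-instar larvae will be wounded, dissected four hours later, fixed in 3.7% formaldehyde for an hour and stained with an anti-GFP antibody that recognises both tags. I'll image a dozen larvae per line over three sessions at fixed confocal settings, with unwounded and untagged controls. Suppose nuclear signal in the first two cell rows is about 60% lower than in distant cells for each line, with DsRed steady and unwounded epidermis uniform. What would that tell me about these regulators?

The signal reports the tag, so the first question is whether each insertion labels the annotated protein. Protein traps are occasionally misassigned, but collection lines are generally mapped by flanking sequence, and nuclear localisation fits all three proteins. Overturning the overall result would require several independent misassignments, which is unlikely. A junction PCR is a reasonable stock check.

Wounding could also reduce signal through nuclear damage or altered staining. However, steady DsRed argues against lost, leaky or out-of-focus nuclei, while uniform unwounded epidermis excludes a pre-existing pattern. Antibody detection makes fluorophore quenching a poor explanation, and a wound in this thin epithelium should, if anything, improve antibody access. Neither effect is likely to produce a consistent 60% drop.

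The result would therefore indicate that nuclear levels of tagged Sap130, Mip120 and Kismet fall locally within four hours of wounding, consistent with wound-edge cells changing their chromatin regulation during repair. It would not distinguish degradation from export or reduced synthesis, or show that the decrease is needed for healing. A time course including cytoplasmic signal would address the mechanism, and epidermal knockdown or sustained expression, scored for wound closure, would test function.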